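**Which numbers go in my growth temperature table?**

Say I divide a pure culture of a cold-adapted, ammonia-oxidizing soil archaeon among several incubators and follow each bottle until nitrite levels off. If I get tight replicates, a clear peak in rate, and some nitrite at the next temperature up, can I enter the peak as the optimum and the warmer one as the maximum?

**Best answer**

Every one of your bottles would be on its first passage at its test temperature. That matters because this sort of archaeon can keep metabolizing for a time where it cannot keep growing. Cultures at the peak can become slower each time you transfer them, and those a few degrees above it can all but stop after a single transfer. Tight replicates won't expose this, since they share the same short history. Both table entries could end up too warm.

Don't let those two sets run to a plateau. Assuming 1 mM ammonium, catch them at 600–700 μM nitrite and inoculate new medium at 20% v/v, leaving the temperatures unchanged. Plan on three passages altogether at first. Get each rate from the linear region of log nitrite versus time, and strike out temperatures where it drops passage after passage. If the peak goes, repeat with the next cooler set.

Enter the fastest temperature with a steady rate as your optimum, and list any warmer ones that faded under "short-term activity".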